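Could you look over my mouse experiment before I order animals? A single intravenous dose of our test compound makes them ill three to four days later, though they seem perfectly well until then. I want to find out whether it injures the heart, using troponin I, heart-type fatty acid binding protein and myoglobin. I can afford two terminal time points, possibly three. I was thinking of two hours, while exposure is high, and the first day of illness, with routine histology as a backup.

I would move both collections, to about 24 and 48 hours, and put the third at 6–8 hours. Two hours may precede the injury. By the time mice are ill, leakage may have stopped and the markers cleared, although the heart remains damaged. Your best chance is while they still seem well.

Keep both main times, because laboratories get conflicting answers on whether troponin fades after 36 hours or is still high at 48. Your compound may differ too. If animals become available, check with a series at 2, 6, 12, 24, 36, 48 and 72 hours, within humane limits.

Give each time its own vehicle group, bled identically and preferably without cardiac puncture. Seek agreement among the markers, but trust troponin most, as skeletal muscle releases the others.

Histology is an unreliable backup, since sections can appear normal despite raised troponin. Save heart tissue in glutaraldehyde for electron microscopy, including from any mice euthanized when sick. If everything is negative, claim that only for the hours you tested.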